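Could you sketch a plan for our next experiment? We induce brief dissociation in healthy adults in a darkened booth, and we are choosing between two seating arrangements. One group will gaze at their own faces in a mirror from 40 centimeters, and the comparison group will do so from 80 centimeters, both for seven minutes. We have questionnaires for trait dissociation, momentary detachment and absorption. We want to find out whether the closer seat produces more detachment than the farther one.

A straightforward randomized comparison of two groups will do.

With these designs, I first ask whether the comparison group is supposed to represent people in whom nothing was induced. Trouble arises when that role goes to a nature video. Watching passively, alone in a dim booth, can itself produce detachment in average and high dissociators, making the induction look weak. A factual article appears to fill that role better, although it still draws people into absorption.

Both of your groups are meant to receive an induction, and the difference between them is exactly what you want to estimate. You therefore need no extra arm.

1. Collect trait scores on an earlier day, and assign seats at random.
2. Keep the lighting and instructions identical.
3. Record detachment and absorption separately, just before and just after gazing.
4. Model each score by distance, time, trait and their interactions, allowing for repeated measures.
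5. Report the difference in detachment change with its confidence interval.

If that interval sits tightly around zero, use whichever seat is more convenient.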